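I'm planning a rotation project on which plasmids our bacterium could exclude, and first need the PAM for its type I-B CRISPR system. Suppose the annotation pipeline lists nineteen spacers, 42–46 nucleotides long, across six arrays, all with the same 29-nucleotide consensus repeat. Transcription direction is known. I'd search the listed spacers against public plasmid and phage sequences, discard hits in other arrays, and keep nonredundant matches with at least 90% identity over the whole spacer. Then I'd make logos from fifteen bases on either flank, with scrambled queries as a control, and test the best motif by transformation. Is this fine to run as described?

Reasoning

Is the general method sound? Yes, aligning protospacer flanks is a standard way to find a PAM. Orientation is known, other arrays are excluded, and redundancy is handled. Nineteen spacers may give few hits, especially as targets mutate to escape, but that weakness would be obvious.

Do the lengths fit? This bothers me. Type I-B spacers are usually in the middle to upper thirties, so 42 to 46 is long. A 29-base repeat is plausible alone, but some I-B repeats have about 37 bases. What if I move eight bases from each spacer into the repeat? I get a 37-base repeat and spacers of 34 to 38. That is a very ordinary array.

Could the pipeline miss those bases? Arrays copy their repeats as they grow, and variants accumulate with age. If one end differs among copies or arrays, software may keep only the shared core. An identical consensus across six arrays does not rule that out.

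What would that do to the search? Each query would carry repeat bases absent from its target. A 90% cutoff allows only about four mismatches, so most real hits could be lost. Survivors would have one flank starting in the wrong place. If that is the PAM side, the motif would sit inside the supposed match and never enter your logo. Scrambled queries would not reveal this.

I think misplaced boundaries are more likely than not, though lengths alone cannot prove it. So I would not search the list as given. First align the raw repeat and spacer units within each array, and look for conserved columns at the spacer ends. Reassign any such bases to the repeat, leaving the spacers alone if both ends are fully variable. Then run your search and transformation test as planned.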